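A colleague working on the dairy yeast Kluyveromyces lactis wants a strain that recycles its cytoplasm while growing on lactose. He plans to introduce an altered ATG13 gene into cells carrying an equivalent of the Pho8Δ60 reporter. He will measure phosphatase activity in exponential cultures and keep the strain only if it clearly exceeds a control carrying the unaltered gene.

Comparing exponential cultures is the customary test, but it can miss an active mutant. In Saccharomyces cerevisiae, plasmid-borne Atg13-44A gives a slight signal during growth and a strong one after hydroxyurea arrest, with wild type remaining at baseline. In K. lactis, this is a possibility to check.

He should split matched log-phase cultures at OD600 0.3 into untreated, nitrogen-starved and hydroxyurea-treated portions, then assay after four hours. The starting dose is 200 mM, from fresh 2 M stock. Since those conditions are borrowed, OD readings must show that growth slows, and starvation must activate his reporter.

If the drug raises the control as well, the comparison is confounded. If it raises neither strain and those checks pass, he has no detectable induction under these conditions.

A mutant-only rise would not give the recycling rate during growth on lactose. Arrest probably lets enzyme accumulate that growth would dilute, but it may also stress the mutant into extra autophagy. He should keep such a strain, and require an untreated excess in activity or autophagic bodies before calling it constitutive.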